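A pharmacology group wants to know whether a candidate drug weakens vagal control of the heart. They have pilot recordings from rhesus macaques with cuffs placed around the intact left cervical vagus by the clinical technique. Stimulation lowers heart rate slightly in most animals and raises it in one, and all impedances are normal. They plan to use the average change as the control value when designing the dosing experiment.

Start from what generates each measurement. Roughly, the observed change equals S − V, where S is sympathetic acceleration and V is vagal slowing. The average estimates vagal action only if S is negligible.

However, the macaque sympathetic trunk often adjoins the vagus or shares its covering, so clinical placement can enclose both. Under propofol, left-sided V amounts to only a few percent. A modest S can therefore reverse the sign, and a drug that increased S would appear to weaken V. Neither averaging nor impedance separates these terms.

It follows that S must be reduced surgically. Trace the trunk under magnification, open any shared epineurium while sparing fascicles, and exclude the trunk from every coil.

Because V is small, verify placement through spontaneous breathing under propofol. Apply 30-second biphasic trains at 30 Hz and 100 µs per phase, increasing from 0.2 mA, until 100 × (rate − baseline) / baseline is reproducibly below −20.

Only then collect control values. Reversal has little evidence behind it, so compare responses before and after reseating. Some S may persist through fibers inside the vagus.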